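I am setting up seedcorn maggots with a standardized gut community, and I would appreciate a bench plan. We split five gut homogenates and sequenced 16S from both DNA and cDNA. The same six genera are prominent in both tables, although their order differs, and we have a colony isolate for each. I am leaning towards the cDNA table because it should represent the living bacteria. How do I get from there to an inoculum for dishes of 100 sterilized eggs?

Build the recipe from your DNA table. This choice can matter as much as which isolates you include. The cDNA table weights each cell by its rRNA content, which changes with taxon and growth state. It can inflate the leader, shrink the others or change their order. Strains that support larvae in one ratio can leave fewer survivors than sterile rearing in another.

1. Confirm that the DNA came from thorough extraction, such as a bead-beating soil kit, and covers a region such as V3–V4. Since you have both tables, compare leading and rare taxa at equal read depth to see where they disagree.
2. Average each chosen genus across the five DNA profiles, then divide by the sum of the six averages. Leaving genera out raises the leader's share, so recruit more isolates if it ends up well above what you surveyed.
3. Plate the natural feeding substrate to choose a total dose. A starting point borrowed from onion maggots is 1 mL at 10^7 colony-forming units per mL for 100 eggs.
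4. Culture the strains separately and equalize their viable densities in nutrient-free buffer. Each strain's volume is its share multiplied by the final volume, so a share of 0.25 needs 2.5 mL in a 10 mL batch.
5. Run the mixture beside natural-community and germ-free treatments, with each dish counting once. Score survival and weight, since eggs can hatch normally in a damaging mixture. Falling below germ-free survival indicates injury beyond any missing benefit.
6. Plate guts from survivors to see what established. Starting ratios can persist, so lower the dominant member first if performance disappoints.

Support for this approach is narrow, and not all labs see the same pattern. DNA also carries dead-cell and copy-number biases. Use step 5 to verify the recipe in your flies before adopting it.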